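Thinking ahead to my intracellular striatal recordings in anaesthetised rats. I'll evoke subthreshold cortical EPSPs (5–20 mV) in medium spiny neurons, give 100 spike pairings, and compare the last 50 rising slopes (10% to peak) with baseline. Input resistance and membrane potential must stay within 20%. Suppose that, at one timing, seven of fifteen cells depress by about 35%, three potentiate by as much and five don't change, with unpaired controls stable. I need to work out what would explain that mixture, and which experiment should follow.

The obvious reading is that pairing induces plasticity, but timing alone does not fix its sign. Stable unpaired controls argue against drift, and the limits on resistance and membrane potential make deterioration unlikely. Cells could differ in D1 versus D2 identity, dopamine tone, local inhibition or network state during pairing. Seven against three is too few to establish that depression predominates.

Could measuring slope have created the categories? Slope from 10% to peak is roughly proportional to amplitude divided by rise time. For it to fall 35% with amplitude unchanged, the rise would have to lengthen by about 54%, and an equal gain would need it to shorten by about 26%. Such large, opposite kinetic changes, confined to paired cells with stable passive properties, are unlikely. Averaging 50 responses also cuts independent trial noise roughly sevenfold. Amplitude might reclassify a borderline cell, and area would include more late, polysynaptic activity, but neither is a reason to doubt changes this large.

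The mixture therefore stands as real variation in plasticity, with cell identity a sensible first candidate because the two projection classes respond differently to dopamine. The next experiment is to repeat the same timing in more cells, logging up and down states during pairing, filling each with neurobiotin and staining for pathway markers such as enkephalin. That will test whether the direction of change follows direct or indirect pathway identity.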